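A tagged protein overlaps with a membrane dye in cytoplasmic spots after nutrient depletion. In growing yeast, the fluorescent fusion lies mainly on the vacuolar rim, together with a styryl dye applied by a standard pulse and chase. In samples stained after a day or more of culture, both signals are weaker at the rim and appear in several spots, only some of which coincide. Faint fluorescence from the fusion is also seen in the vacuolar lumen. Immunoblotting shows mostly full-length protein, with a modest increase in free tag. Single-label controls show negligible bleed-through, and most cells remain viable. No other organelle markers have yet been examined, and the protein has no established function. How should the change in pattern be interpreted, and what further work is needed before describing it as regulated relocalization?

For now, describe this as a growth-phase-dependent change in distribution. The likeliest explanation for the fusion is accumulation in endosomes, with some delivery to the vacuole for degradation, which fits the luminal signal and free tag. Overlap with the dye does not identify the spots, because cells approaching stationary phase traffic it slowly and a standard chase may leave it in endosomes. Fragmented vacuoles, vacuolar membrane domains and tag-driven aggregates are the main alternatives.

I would test these in the following order:

- Chase the older samples for about three hours in spent medium, checking the rim against transmitted light. Dye spots that fade as the rim brightens were probably in transit.
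- Image a time course with Vph1 for the vacuole, Vps8 or Snf7 for endosomes and Sec7 for the late Golgi. Quantify overlap in z-stacks against a randomized control. Vph1 also shows whether the whole membrane is changing.
- Label and chase before an acute starvation, to separate altered dye uptake from redistribution.
- Repeat at native expression with a different monomeric tag or the opposite terminus.
- Test turnover in pep4Δ cells, then use atg1Δ and vps4Δ to probe autophagy and ESCRT dependence. Check the chase for each strain, since older pep4Δ cultures can deliver dye more slowly still.
- Refeed with cycloheximide, or follow a photoconverted pool, to establish whether existing molecules move and return.

Regulated relocalization becomes justified when existing protein moves selectively to an identified compartment, and this depends on a signalling pathway, such as TORC1 or Snf1, or a sorting determinant in the protein.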